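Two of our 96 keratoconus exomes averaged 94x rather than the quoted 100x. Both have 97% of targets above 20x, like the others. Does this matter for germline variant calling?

No, it doesn't matter. Germline calling depends on how much of the target has adequate depth, and with 97% above 20x, those two exomes match the rest. A mean of 94x rather than 100x is ordinary variation from library pooling, and is comfortably enough to call heterozygous SNVs and small indels.

Keep both and joint-call all 96 with the same filters and routine sample QC. There is no need for top-up sequencing or special handling.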